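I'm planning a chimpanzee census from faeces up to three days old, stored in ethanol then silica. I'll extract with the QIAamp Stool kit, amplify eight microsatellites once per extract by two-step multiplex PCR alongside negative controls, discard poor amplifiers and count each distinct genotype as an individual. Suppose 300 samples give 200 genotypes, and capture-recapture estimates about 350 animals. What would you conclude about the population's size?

Let's start with where 350 comes from. We have 300 samples and 200 genotypes, so 100 samples count as recaptures. That fits about 350 equally detectable animals, provided each animal always gives the same genotype.

But faecal DNA is scarce and degraded, and we amplify each extract only once. A heterozygote can lose an allele, or a PCR artefact can add one. Good storage and two-step PCR reduce these errors, and discarding poor amplifiers removes the worst extracts, but a dropout can still look like a clean homozygote. Negative controls reveal contamination and cannot detect this. Under our counting rule, one error at any locus can both invent an animal and erase a recapture.

How much error would matter? At roughly 3% per locus, which is quite plausible for this material, about 22% of eight-locus genotypes contain a mistake. Let's imagine only 200 animals. About 235 correctly typed samples would reveal roughly 140 of them, and the 65 faulty samples would add up to 65 spurious genotypes. We would see about 200 genotypes and estimate about 350 animals, just as supposed.

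Could errors in the other direction compensate? Relatives might share a genotype, but with eight reasonably variable loci that should be rare, far too rare to offset dozens of false individuals.

We should conclude that 350 is probably a substantial overestimate, and that even 200 is not a secure minimum. The true size could be around 200, but we cannot fix it without measuring the error rate. We should re-amplify the extracts, confirming heterozygotes at least twice and apparent homozygotes three or more times, with more repeats for weak extracts. Then we should recheck genotypes seen only once or differing at just one or two loci, and rerun capture-recapture on the consensus genotypes.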